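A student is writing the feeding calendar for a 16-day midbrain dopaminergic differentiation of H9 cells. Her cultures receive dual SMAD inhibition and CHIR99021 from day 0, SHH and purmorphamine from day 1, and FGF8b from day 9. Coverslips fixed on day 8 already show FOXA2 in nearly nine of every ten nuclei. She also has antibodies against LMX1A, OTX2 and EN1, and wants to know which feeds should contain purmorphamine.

Let d be the day purmorphamine ends. At a fixed harvest, let F(d) and L(d) be the fractions of nuclei expressing FOXA2 and LMX1A, and let E(d) be the fraction of LMX1A-positive nuclei that also express EN1. The desired fraction is then Y(d) = L(d) × E(d).

FOXA2 and LMX1A, like OTX2, spread before midbrain identity is complete. Beyond about a week of exposure, F and L are therefore nearly constant. E, however, can still rise markedly with continued Hedgehog stimulation, even at fixed WNT and FGF8 settings.

It follows that Y(16)/Y(8) is approximately E(16)/E(8). This ratio can be well above one while F(16)/F(8) stays near one, so FOXA2 cannot identify the stopping day.

She should instead measure Y directly, dividing EN1/LMX1A double-positive nuclei by total nuclei on day 16 in otherwise identical cultures given 2 µM purmorphamine until day 8 or day 16. The dependence of E on duration rests on little evidence, so she needs at least three differentiations. If continuation consistently increases Y, preserves FOXA2 and OTX2 co-expression, and leaves the hindbrain markers GBX2 and KROX20 low, every patterning feed from day 1 should contain purmorphamine.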